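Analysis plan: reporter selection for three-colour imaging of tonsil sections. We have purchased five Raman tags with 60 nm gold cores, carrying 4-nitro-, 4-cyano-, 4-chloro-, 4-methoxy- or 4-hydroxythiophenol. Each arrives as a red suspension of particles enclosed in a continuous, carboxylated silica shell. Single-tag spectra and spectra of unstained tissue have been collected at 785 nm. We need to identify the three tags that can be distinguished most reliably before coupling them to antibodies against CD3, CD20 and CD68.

Selection will rest on spectral separation and brightness. A reporter's substituent matters for dispersion when the thiol coats otherwise unprotected citrate gold. There it displaces the stabilizing citrate, and electron donors such as methoxy and hydroxy leave too little charge, so candidates must first be ranked by Hammett σp. Our reporters are already sealed beneath silica, whose outer surface keeps the particles dispersed. All five therefore remain eligible.

We will subtract the baseline from each spectrum and record brightness at equal particle concentration and exposure. After scaling the spectra to unit length, we will calculate their pairwise cosine similarities. Each of the ten possible trios will be scored by its most similar pair, and the lowest score will win, provided that all three tags are clearly detectable above tissue background. Near ties will go to the trio whose dimmest member is brightest.

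We will then unmix known mixtures by non-negative least squares, including mixtures that omit one tag to estimate cross-talk. Antibody coupling will follow the supplier's usual procedure.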